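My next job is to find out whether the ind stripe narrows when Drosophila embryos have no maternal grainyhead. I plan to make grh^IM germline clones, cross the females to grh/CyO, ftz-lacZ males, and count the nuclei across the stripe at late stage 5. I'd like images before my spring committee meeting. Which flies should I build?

I can't use the common 2R FRT ovoD chromosome, because it is zygotically lethal over grh and I'd have no females for clones. Instead, I'll induce FLP recombination in FRT42D grh^IM/FRT42D GFP females, with maternally expressed GFP, and use fathers without GFP. Only mutant clones will give GFP-negative embryos.

Missing lacZ stripes won't identify zygotic nulls, since balancer carriers appear to stain only rarely without maternal grh. I'll hand-pick the GFP-negative embryos before fixation and report their ind widths as maternal loss, with zygotic genotype unknown.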